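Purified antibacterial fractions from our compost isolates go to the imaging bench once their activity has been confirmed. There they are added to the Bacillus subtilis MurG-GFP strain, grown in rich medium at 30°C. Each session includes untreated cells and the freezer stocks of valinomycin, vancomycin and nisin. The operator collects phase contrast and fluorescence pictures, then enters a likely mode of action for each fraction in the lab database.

1. Find doses that inhibit growth by 50–70% without lysis, so damage does not dominate. Valinomycin requires potassium, so begin around 10 µg/mL with 300 mM KCl and match the control medium.
2. Add drugs near OD600 0.3, because growth phase alters localization. Photograph after 10 and 30 minutes, omitting phase-light cells.
3. Note large foci, but never enter "wall inhibitor" on that basis. Depolarization also creates them by bunching the fluid domains that carry MurG, which DiIC12 should confirm.
4. Examine the leftover fluorescence, because this separates the references. Valinomycin spares small foci, though fewer over time. Vancomycin removes them. Nisin additionally sends MurG into the cytosol. Compare with that day's controls, as these patterns represent only one drug per class.
5. Verify depolarization with DiSC3(5) and GFP-MinD, since fractions may disturb the dye or move MinD for other reasons.
6. Overlay GFP-MreB exposures 30 seconds apart, where full overlap signals halted wall synthesis. Ignore detached protein and clusters, which can be static regardless.
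7. Base the database entry on steps 5 and 6, which are more specific.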